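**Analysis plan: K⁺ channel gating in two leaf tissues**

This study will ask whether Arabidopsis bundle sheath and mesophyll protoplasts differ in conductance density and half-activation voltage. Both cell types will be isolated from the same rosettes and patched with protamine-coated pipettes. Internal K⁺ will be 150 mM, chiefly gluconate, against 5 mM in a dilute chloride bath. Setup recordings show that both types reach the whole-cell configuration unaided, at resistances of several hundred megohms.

A quick comparison made from a hold near E_K could describe only the cells that withstood it. In leaf protoplasts that open before a gigaseal forms, prolonged negative holding often produces mounting inward current and eventual loss. No later correction recovers those cells.

**Primary requirement.** Recordings will use a 0 mV command, set before contact, maintained during settling and restored for 20–30 seconds between sweeps. We accept that K⁺ channels will remain open. Acquisition will begin once holding current has fallen and stabilized, normally within ten minutes.

**Quality control.** Progressive inward current will be flagged as impending failure. Input resistance and access will be judged from small steps, because baseline current near zero says little about the seal.

**Stimuli.** One-second commands will span +120 to −160 mV in 20 mV steps, as brief negative pulses are tolerated. A 30 ms ramp from +70 to −70 mV will follow each.

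**Processing.** Conventional leak subtraction will not be applied, since two thirds or more of the gated conductance may be active at the hold. Voltages will be corrected for our junction potential, with a zero command expected to lie near −23 mV. Ramps confirmed as linear will supply slope conductances, normalized to membrane area.

**Model.** Each cell will be fitted with

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

V denotes corrected step voltage, G_b background including leak, G_max the plateau, z gating charge and V½ half-activation voltage. We will compare V½ and G_max − G_b between tissues.

**Selectivity.** The ramp intersection will define reversal. Values well positive of E_K will be attributed to contributions from other ions. Elevated bath K⁺ should give a positive, possibly sub-Nernstian, shift.

**Uncertainty.** The holding strategy comes from a single laboratory and lacks an established mechanism. We will log losses by tissue, and any more negative hold will first require a pilot comparison of drift and survival.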